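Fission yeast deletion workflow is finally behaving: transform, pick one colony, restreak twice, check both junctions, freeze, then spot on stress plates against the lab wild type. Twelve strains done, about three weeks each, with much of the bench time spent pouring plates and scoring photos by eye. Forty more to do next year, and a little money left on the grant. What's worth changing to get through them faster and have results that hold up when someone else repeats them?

Run batches of eight to twelve, and keep two or three independent transformants per gene. With only one colony, a stray mutation can pass for your phenotype, however good the junctions look. Add a PCR confirming that the ORF is absent, freeze promptly, and compare against the actual parent strain. Confirm important hits by backcrossing or complementation.

I'd spend the money on a pinning tool, a multichannel pipette and help with pouring. Photograph plates under fixed conditions and quantify growth with free software such as pyphe, including the parent and a known sensitive strain on every plate. Repeat on three separate days.

Before building anything, check NBRP Yeast and any nearby Bioneer collection. Existing deletions need verifying, but could save you weeks.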